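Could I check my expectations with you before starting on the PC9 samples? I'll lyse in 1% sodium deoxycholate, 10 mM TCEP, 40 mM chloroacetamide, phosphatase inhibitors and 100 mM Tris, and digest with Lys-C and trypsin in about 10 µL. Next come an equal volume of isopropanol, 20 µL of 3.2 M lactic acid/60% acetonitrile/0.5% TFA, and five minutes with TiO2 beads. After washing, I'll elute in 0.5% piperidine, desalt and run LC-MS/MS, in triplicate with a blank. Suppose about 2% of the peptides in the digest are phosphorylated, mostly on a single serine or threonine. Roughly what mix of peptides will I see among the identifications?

You should see mostly phosphopeptides, roughly 80–95% of identifications. Most will carry one phosphate, with serine well ahead of threonine, a minority doubly phosphorylated and only a percent or two on tyrosine. The unmodified remainder will tend to be rich in aspartate and glutamate.

I do wonder about carrying the lysis reagents onto the beads, since deoxycholate precipitates in aqueous acid. But you add isopropanol first, and the final 40 µL contains about 25% isopropanol and 30% acetonitrile, which should keep 0.25% deoxycholate dissolved. The Tris amounts to only 1 µmol against 64 µmol of lactic acid plus the TFA, so loading stays acidic. Chloroacetamide has little affinity for titania, and the carboxyl groups of TCEP and deoxycholate are swamped by 1.6 M lactic acid, which also suppresses binding of acidic peptides. The phosphatase inhibitors are diluted fourfold, and at usual working levels I wouldn't expect them to overturn that selectivity.

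Five minutes is enough for binding in such a small volume, so I'd run it as planned.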